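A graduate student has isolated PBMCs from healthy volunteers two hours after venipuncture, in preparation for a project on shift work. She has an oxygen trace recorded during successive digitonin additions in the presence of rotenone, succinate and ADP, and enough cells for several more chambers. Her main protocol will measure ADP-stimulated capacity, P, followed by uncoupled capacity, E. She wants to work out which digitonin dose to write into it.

Begin with what each measurement requires. With saturating complex I and II substrates, healthy PBMCs have about the same true capacity, C, whether stimulated by ADP or uncoupled.

Added ADP reaches only the fraction f of cells that digitonin has opened. If the others respire at a lower rate R, a simple model gives

P ≈ fC + (1 − f)R.

FCCP also enters unopened cells and stimulates them. Insufficient digitonin therefore underestimates P and gives E/P > 1.

Now let every cell be open, and let a and b be the fractions of capacity that escape inhibition when P and E are read:

P ≈ aC, E ≈ bC, and E/P ≈ b/a.

Excess digitonin reduces b first, giving E/P < 1. This cannot reflect the cells' true capacity, because electron transfer has just sustained P. Greater excess reduces a too, so the ratio can mislead. The target, f ≈ a ≈ b ≈ 1, thus requires both E ≈ P and high absolute rates.

Her existing trace never measures E. In PBMCs that titration is biphasic and peaks where digitonin already depresses E in a full run, so it supplies only an upper bound.

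She should therefore test lower doses individually, such as 2, 3, 4, 5 and 6 µg/million cells, in 2 mL chambers holding at least 5 million cells/mL. Each receives digitonin, pyruvate and malate for about 15 minutes, then ADP, glutamate and succinate for P, then gradual FCCP for E. She should avoid overshoot and leave out oligomycin. After subtracting the rate remaining with rotenone and antimycin A, she chooses the dose that best meets both conditions.

This model is descriptive. The inhibition mechanism is unknown and the evidence comes from a single laboratory, so she must verify the dose for her lot and collection delay. The starting assumption may also fail in diseases that limit phosphorylation.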